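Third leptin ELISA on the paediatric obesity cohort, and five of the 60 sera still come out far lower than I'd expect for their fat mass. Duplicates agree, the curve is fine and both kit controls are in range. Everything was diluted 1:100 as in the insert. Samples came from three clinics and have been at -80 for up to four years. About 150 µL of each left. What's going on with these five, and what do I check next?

If the same five are low every time, the cause is in those samples, and I'd run a dilution series next. Test 1:10, 1:100 and 1:1,000, plus a leptin spike at 1:100, alongside two well-behaved sera. About 40 µL each should cover it.

1. Sample history or physiology is likeliest, giving linear dilution and 80 to 120% recovery. Check clinic, thaws, labelling and any predilution, since four years at -80°C should be fine. Fasting, recent weight loss and later male puberty also lower leptin. A fresh, standardised draw settles most of these.
2. Interference gives poor recovery or corrected values that rise with dilution. A very large rise suggests a hook effect, mainly in one-step kits. Use dilutions where corrected values agree.
3. A LEP variant can reduce secretion or hide an epitope, with normal spike recovery. Try a kit with different antibodies. A normal result there points to a recognition problem, while a second low result suggests leptin really is low.

Five congenital deficiencies would be surprising unless the children are related or from consanguineous families. Still, refer any child with near-undetectable leptin or severe early-onset obesity with hyperphagia for LEP sequencing now, because deficiency is treatable with metreleptin.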